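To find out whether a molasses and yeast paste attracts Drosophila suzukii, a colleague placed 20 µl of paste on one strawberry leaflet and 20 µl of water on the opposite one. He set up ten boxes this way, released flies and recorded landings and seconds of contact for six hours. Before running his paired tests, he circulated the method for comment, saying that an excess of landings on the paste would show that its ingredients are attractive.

That conclusion would not follow. The paste remains a moist, visible mound, while the water may vanish in an hour or so. Even food-free agar can draw several times as many visits as water, sometimes rivalling real bait.

He should rerun the assay with paste against agar, and with agar against water in separate boxes. For the blank, he should dissolve agar in water by heating, add nothing else, and dispense 20 µl warm without scalding the leaf. A 1–2% gel is an unvalidated starting point, so he should check without flies that it stays raised and paste-sized for six hours.

He should randomise sides, supply drinking water, note drying times and keep scoring dried spots. Each pairing needs its own paired analysis, with boxes as replicates and visits separate from contact time, repeated for the period before drying.

The result to report is the paste-to-agar ratio with its confidence interval. If agar beats water and the paste does not beat agar, attraction to the ingredients remains unproven, although they may still stimulate feeding.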